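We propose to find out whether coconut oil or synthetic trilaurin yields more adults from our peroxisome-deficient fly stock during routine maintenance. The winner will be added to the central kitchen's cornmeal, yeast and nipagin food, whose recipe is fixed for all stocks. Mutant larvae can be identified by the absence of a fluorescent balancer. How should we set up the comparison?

Counting healthy siblings as rescued mutants would be the usual concern, but your marker deals with that. I also paused over the shared base diet, since a common ingredient can penalise one treatment more than another. Nipagin can mask a purified fat's benefit in these flies while sparing that of coconut oil, probably through combined mitochondrial stress, though this is unproven.

That misleads someone who reads failure as proof that the molecule is inactive. You are asking what works in food that will always contain nipagin. Masking may well occur, but a masked supplement would be just as useless in your stock bottles.

Use the kitchen's food as supplied. Compare no supplement, oil and trilaurin, starting with five vials of 25 first-instar mutants each, and adopt whichever gives the most adults.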